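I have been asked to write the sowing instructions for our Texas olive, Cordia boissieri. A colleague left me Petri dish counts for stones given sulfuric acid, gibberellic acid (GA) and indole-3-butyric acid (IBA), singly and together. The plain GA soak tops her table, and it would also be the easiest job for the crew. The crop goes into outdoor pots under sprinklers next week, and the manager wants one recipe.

I will recommend acid, GA and IBA together, because with no time to test, evidence from soil should outweigh her table. In this species GA alone can win in dishes yet do no better than untreated seed in pots, where the full combination succeeds. Perhaps sprinklers wash GA away before enough crosses an intact stone, though that explanation is untested.

The crew, wearing acid protection, should scarify in 95% sulfuric acid for 120 minutes, then neutralize, wash and dry. Acid goes first because it would degrade the hormones. Next come 24 hours in 100 mg/L GA, draining and drying. The 3% IBA powder goes last so that no soak removes it.

The support for this comes from one site, so I want comparison groups under our own sprinklers: untreated, each agent alone, acid plus GA, and all three, at about 70 seeds each. After at least two months I will compare live seedlings per seed sown with a binomial model. Only then will I consider dropping a step.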